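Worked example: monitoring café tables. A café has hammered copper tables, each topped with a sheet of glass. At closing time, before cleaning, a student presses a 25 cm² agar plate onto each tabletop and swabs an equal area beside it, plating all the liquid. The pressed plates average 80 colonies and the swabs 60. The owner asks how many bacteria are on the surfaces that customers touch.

A hasty reader might see the word copper and multiply the swab result by a hundred or more, greatly overstating the contamination. Gaps of that size arise when bacteria lie on the metal itself. Copper injures them, and they probably recover on directly applied gel while failing to survive rubbing and elution. These bacteria lay on glass, which separated them from the copper and is itself inert. The routine calculation therefore applies.

Divide each count by the area sampled. The pressed plates give 80 ÷ 25 = 3.2 CFU per cm². The swabs need no volume adjustment, because all their liquid was plated, and give 60 ÷ 25 = 2.4 CFU per cm². A difference this small is expected from everyday losses, such as cells retained in the swab fibres.

Report both values with their methods and the spread between tables. The owner can be told that the tabletops yield roughly 3 culturable bacteria per square centimetre at closing time. No further correction is called for.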